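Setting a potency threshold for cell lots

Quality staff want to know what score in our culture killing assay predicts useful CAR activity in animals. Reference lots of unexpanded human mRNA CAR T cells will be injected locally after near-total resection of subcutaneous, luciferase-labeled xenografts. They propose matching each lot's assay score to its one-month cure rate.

1. Calibrate against early tumor burden. Even without a CAR, these cells can cure roughly 80–100% of mice, so a cure-based threshold could pass inactive lots.
2. Image postoperatively and every two days through day 8, before background clearance takes over. Relate assay scores to each lot's mean change in log signal minus that of same-donor mock cells.
3. Consider five-day expansion if the production process allows it, because it tends to reduce background cures.
4. Confirm the window in donor pilots first. Evidence is thin, and the timing is established only for two doses of expanded cells.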